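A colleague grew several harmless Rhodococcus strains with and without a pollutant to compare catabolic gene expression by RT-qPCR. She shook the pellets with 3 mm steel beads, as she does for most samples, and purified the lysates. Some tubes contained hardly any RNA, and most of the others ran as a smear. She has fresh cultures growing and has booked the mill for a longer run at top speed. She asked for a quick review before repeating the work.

The longer run is unlikely to help. Large steel beads release RNA erratically from these bacteria, and what comes out is usually broken, probably by shear. Although the waxy envelope seems to call for force, it yields to lysozyme when enough is supplied.

She should drain about 10 mg of wet cells, suspend them in 100 µL of lysozyme at 40 mg/mL, and leave them for an hour at 37 °C. SDS is unnecessary. The digest then goes into a silica kit's lysis buffer and through its column. That pairing matters, because finishing with TRIzol generally fails to give intact RNA. DNase treatment and reactions lacking reverse transcriptase will address the often considerable DNA carryover.

The procedure has had little independent checking, so she should first try it on each substrate class. Two crisp ribosomal bands, with 23S about one and a half times as bright as 16S, would justify continuing. If she expects subtle or fleeting responses, she should also compare with cells stabilized at harvest, since expression could drift during digestion.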